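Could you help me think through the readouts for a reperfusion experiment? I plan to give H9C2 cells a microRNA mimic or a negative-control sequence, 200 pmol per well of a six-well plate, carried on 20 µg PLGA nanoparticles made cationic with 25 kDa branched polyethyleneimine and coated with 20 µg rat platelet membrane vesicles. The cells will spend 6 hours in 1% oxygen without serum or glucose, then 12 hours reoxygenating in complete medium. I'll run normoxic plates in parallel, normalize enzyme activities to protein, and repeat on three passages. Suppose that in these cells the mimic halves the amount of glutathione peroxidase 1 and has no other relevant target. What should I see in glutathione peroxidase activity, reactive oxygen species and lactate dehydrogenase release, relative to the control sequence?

If I follow one of these cells, its first challenge is swallowing cationic particles. Branched polyethyleneimine can damage membranes and mitochondria, so could the carrier swamp the mimic's effect? In about 2 mL, I have roughly 10 µg/mL PLGA and 100 nM RNA, with the polyethyleneimine presumably a fraction of the particle mass and partly masked by RNA and membrane. That is a modest exposure, and the control cells receive it too. It would have to push both groups close to maximal injury to hide the difference, which seems unlikely and would show in the normoxic plates.

Next, the cell spends six hours short of oxygen and fuel, running down ATP and the NADPH that recycles glutathione. When complete medium returns, peroxide production rises. With half its glutathione peroxidase 1, the cell clears peroxide more slowly, although catalase and peroxiredoxins cushion the loss. More cells cross into membrane failure and leak lactate dehydrogenase.

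Is the cell still showing this twelve hours later? The early oxidant burst has passed, and the worst-hit cells may have detached, so I am measuring survivors. That could shrink the reactive oxygen species difference, but the enzyme deficit persists, so I would not expect a reversal. Released lactate dehydrogenase accumulates and preserves the record of injury, covering only reoxygenation if the starvation medium is discarded.

Relative to the control sequence, I therefore expect lower glutathione peroxidase activity, higher reactive oxygen species and greater lactate dehydrogenase release after reoxygenation. Activity per milligram of protein should fall toward half, probably somewhat less far because other peroxidases can contribute to the assay. The two increases need not be twofold and will probably be moderate. In normoxia, I expect a similar proportional loss of activity, with little change in reactive oxygen species or leakage.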